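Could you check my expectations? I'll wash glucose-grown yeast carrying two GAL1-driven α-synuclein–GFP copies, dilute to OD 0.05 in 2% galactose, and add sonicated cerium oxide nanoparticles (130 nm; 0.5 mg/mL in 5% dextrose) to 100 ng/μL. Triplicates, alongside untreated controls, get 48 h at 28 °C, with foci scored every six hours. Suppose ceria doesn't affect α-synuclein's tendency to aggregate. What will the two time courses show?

Let's work out what goes in with the particles. Our stock is 500 ng/μL and we want 100 ng/μL, so it makes up a fifth of the culture. That brings in 1% dextrose, which is glucose, and only the treated cells receive it.

Is that enough to matter? GAL1 is strongly repressed by a few tenths of a percent of glucose, even with galactose present, so we have undone the wash. Starting at OD 0.05, the yeast will need roughly 12–20 hours to consume it, then several more to induce and accumulate α-synuclein. We needn't invoke any action of ceria itself on the promoter.

We should therefore see untreated cells fluoresce and develop foci within roughly 6–12 hours, while treated cells stay dim, grow faster and show almost none. Their foci should appear much later, perhaps from 24 hours onward, and may or may not catch up by 48 hours. It will look like protection even though ceria does nothing to aggregation. To fix this, we suspend the particles in water or galactose medium, recheck their dispersion, give controls the identical vehicle and compare total GFP or α-synuclein levels. The two time courses should then overlap.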